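How dead is a "dead" enzyme? I ask because of LKB1, whose K78I mutant carries that label yet restores immunotherapy sensitivity to tumour cells lacking the enzyme. The effect looks independent of catalysis, but probably runs on the activity that the mutation spared. Labels tend to round small quantities down to nothing, and experiments often respond to the difference. That brings me to your project.

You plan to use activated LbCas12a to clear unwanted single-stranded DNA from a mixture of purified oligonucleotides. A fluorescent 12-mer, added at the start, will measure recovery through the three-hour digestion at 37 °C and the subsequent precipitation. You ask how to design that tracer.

You need a molecule that suffers no attack, and the natural choice is anything sold as resistant. But resistance, like deadness, comes in degrees. The tracer would be your K78I, with three hours of digestion to magnify its weakness. You would blame the missing tracer on precipitation, underestimate recovery and overcorrect your yields.

As it happens, activated LbCas12a can cut strands fully modified with 2′-O-methyl or phosphorothioate, which is why quenched reporters made from them can brighten. Please order locked nucleic acid (LNA) at all twelve positions. Don't save money by leaving some as DNA, since you would buy only slower or more selective cutting.

Other groups' findings are mixed, so test your own strand. Give 500 nM tracer four hours with 50 nM enzyme, 50 nM guide and 20 nM target, beside no-target and plain DNA controls. Stop aliquots at 65 °C for 10 minutes and run a 20 percent polyacrylamide, 8 M urea gel. Go ahead if the DNA is digested while your tracer keeps its full-length band, with nothing beneath it.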